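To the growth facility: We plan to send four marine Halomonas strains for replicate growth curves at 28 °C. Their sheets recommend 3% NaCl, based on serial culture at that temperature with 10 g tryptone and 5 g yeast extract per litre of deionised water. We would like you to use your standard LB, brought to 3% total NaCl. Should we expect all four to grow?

Whenever a request copies a concentration from a strain sheet, we check where it came from, because a requirement found in one recipe may not hold in another. Halomonas strains with low Marine Broth recommendations sometimes fail in LB at the same NaCl, and appear to lack a nutrient when more salt would do.

That takes a change of base medium, and you aren't making one. The tryptone and yeast extract on your sheets are exactly our LB base, so 3% is already established for these conditions.

Expect all four to grow. We will make the LB at 30 g total NaCl per litre as requested, preculture in it, inoculate at OD600 0.05 and read through to stationary phase.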